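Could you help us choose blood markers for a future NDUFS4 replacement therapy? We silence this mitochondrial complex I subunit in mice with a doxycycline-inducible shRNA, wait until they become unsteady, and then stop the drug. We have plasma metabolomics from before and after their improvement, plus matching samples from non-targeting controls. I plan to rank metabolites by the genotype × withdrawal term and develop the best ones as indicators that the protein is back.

Your ranking could select markers of stopping an antibiotic. Doxycycline slows mitochondrial translation, and mice short of NDUFS4 may suffer at a dose your controls tolerate. Relief from that stress would land in the same interaction term as true rescue.

Before developing assays, I would collect a new set of samples. Put an shRNA-resistant Ndufs4 cDNA in an AAV that reaches the affected tissues, and find a dose giving roughly normal expression without overloading the heart. Randomize unsteady mice, balanced for performance, to this or empty vector, leaving both groups on their usual doxycycline. Run a withdrawal group beside them. Collect plasma and motor scores for about twelve weeks, with tissue protein measurements at baseline, early on and at the end.

Rank metabolites by the difference between the two vector groups. Set aside those that shift only after withdrawal, particularly if they move before NDUFS4 does.

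Labs disagree about this drug sensitivity, so your line may be unaffected. You can check by profiling Ndufs4 knockout mice with and without doxycycline.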